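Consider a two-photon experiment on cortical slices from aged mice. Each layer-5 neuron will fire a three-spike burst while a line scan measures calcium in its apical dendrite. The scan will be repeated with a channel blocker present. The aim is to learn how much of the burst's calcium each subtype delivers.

With a linear indicator, the signal is S = A(V) + B(V), where A is entry through the target channel, B is all other entry, and V is the local voltage waveform. Complete, selective block leaves S′ = B(V′), where V′ is the waveform in the drug. Therefore:

S − S′ = A(V) + [B(V) − B(V′)].

Plain subtraction ignores the bracket, which is guaranteed to vanish only when V′ matches V.

Waveforms do change. For single spikes in young mouse layer-5 proximal apical dendrites, N-type block widens the spike and makes S′ exceed S. ML218 with NNC 55-0396 lowers both the peak and the signal, leaving a bracket of unknown size. Effects differ from one lab's preparation to another's, so V′ must be measured for aged dendrites and bursts.

Record voltage at the scanned site and compare every spike's height and width before and after each blocker, with a vehicle control. Report (S − S′)/S as an approximate share when selective block lowers calcium and the whole burst is preserved, and as a drug-sensitive fraction otherwise.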